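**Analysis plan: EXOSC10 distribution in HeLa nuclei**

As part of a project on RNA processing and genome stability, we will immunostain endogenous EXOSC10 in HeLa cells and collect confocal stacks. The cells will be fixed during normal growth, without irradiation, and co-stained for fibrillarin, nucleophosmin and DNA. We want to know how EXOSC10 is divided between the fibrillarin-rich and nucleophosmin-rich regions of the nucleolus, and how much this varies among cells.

**Choice of preparation.** The nucleolar concentration of EXOSC10 is an obstacle when the aim is to see it at laser damage stripes in HeLa cells. For that purpose, a 1 h exposure to 40 nM actinomycin D displaces it into the nucleoplasm and makes stripes easier to see. This study has no stripes, and the nucleolar pool is the object of measurement. The drug would disturb the distribution we want to describe, so ordinary staining of untreated cells is appropriate.

**Procedure.**

1. We will grow three independent cultures to similar density and fix and stain them by one protocol. Single-stain controls will reveal bleed-through, and EXOSC10-depleted cells will establish antibody specificity.
2. We will set the exposure so that the brightest nucleoli remain unsaturated, then hold all settings constant. Multicolour beads will be used to check channel alignment.
3. We will select intact interphase nuclei from the DNA channel, without viewing EXOSC10, so that its brightness cannot influence selection.
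4. We will outline nucleoli and their subregions from the two marker channels. One rule, fixed in advance, will assign voxels where the markers overlap.
5. After subtracting background, we will divide the summed EXOSC10 signal in each subregion by the summed signal in the whole nucleolus. This gives that region's share.
6. We will also divide each subregion's mean intensity by the nucleolar mean. This distinguishes true enrichment from a large share that merely reflects a large volume.
7. We will combine nucleoli within each cell, plot the cell values to show their spread, and summarize each culture separately. Cultures will be the units of replication.

**Decision.** We will map EXOSC10 in untreated cells, and call a subregion enriched when its intensity ratio is consistently above one across the cultures.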